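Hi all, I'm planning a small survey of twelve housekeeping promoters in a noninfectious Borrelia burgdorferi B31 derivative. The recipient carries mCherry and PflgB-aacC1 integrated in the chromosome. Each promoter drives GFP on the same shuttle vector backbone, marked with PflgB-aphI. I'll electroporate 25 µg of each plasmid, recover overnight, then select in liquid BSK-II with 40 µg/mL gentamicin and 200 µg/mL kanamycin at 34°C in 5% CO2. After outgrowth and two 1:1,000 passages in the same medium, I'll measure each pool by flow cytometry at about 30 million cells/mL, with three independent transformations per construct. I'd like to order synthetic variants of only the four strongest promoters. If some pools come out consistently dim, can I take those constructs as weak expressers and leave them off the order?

A dim pool would mislead if many of its cells lacked the reporter, so the selection deserves the first look. An untransformed spirochete already resists gentamicin and must be stopped by kanamycin alone. Its AacC1 enzyme acetylates gentamicin but gives no useful protection against kanamycin, so it should not grow at 200 µg/mL. Two 1:1,000 passages then dilute nongrowing cells a millionfold. Spontaneous resistant mutants could occasionally take over a poor transformation, but are unlikely to do so three times for one construct.

An incoming plasmid also meets a second copy of PflgB in the chromosome, offering a site for recombination. However, the shuttle vector replicates on its own, so a rare integrant gains no obvious advantage, and every construct shares that homology. The common backbone likewise makes large, systematic differences in copy number unlikely.

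A cell with a very strong promoter might be burdened by GFP and lose ground to variants that have silenced it. Nothing stated suggests such toxicity, and GFP is generally well tolerated in Borrelia. Independent escapes would also tend to produce mixed populations or disagreement among replicates, which flow cytometry reveals, rather than reproducibly uniform dimness.

GFP needs oxygen to mature, but ordinary culture under 5% CO2 supplies enough, and all pools share that condition. They are also measured at the same density, in exponential growth, so growth phase should not distort the comparison. Background fluorescence may blur the order of the weakest promoters, but that has no bearing on choosing the strongest.

Consistently dim pools can therefore be taken, with good confidence, as weak expressers under these culture conditions. Those constructs can be left off the order, and variants made of the four brightest.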